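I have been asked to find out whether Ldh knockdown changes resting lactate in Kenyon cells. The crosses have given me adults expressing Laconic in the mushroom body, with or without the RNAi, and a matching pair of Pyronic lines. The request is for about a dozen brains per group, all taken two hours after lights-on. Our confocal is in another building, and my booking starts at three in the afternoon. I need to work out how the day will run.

I will fix the brains at collection time, in ice-cold 4% paraformaldehyde for 30 minutes, and image them that afternoon. My instinct was to keep them alive, since fixative lets metabolites escape and crosslinks proteins. But resting differences reported by these sensors remain readable after 30 to 45 minutes of cold fixation, perhaps because the sensor's conformation is retained. Imaging live would cost me the morning time point.

First I must confirm that the controls share the knockdown's genetic background. I will dissect in PBS, alternating genotypes so that every brain reaches fixative after the same short delay. After fixing, I will rinse them and mount them in one medium. I need the sensor's own fluorescence, so there is no antibody step.

At the microscope I will excite at 458 nm, record donor and acceptor emission, and remove background by linear unmixing. Each brain gives me one R = YFP/CFP for the γ lobes and another for the α lobes, since merging them could bury a local effect. Binding reduces FRET, so a higher R means less metabolite.

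Before spending the experimental flies, I will bathe fresh brains in 40 mM lactate or plain PBS and process them identically. Lactate should lower Laconic R, and that drop, set against the scatter, will tell me whether a dozen is enough. Without a drop, a negative result would mean nothing. If my booking slips a day, the slides go into darkness at 4°C alongside such controls, because their shelf life is unknown.

I expect knockdown to raise γ lobe Laconic R and leave the Ldh-poor α lobes alone. Pyronic R should fall in γ, which would be hard to blame on an artifact of their shared fluorophores. That pattern would suggest that γ neurons use Ldh to maintain resting lactate. The method's evidence is thin, so I will claim a direction only, with no concentrations or rates.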